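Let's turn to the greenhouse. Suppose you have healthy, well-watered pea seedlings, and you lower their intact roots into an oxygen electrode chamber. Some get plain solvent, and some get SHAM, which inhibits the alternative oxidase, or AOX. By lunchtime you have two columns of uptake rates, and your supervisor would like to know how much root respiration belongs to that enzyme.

You will want to subtract one column from the other. But in some plants, as in unstressed animals with AOX, SHAM or cyanide alone can actually increase oxygen uptake. SHAM may stimulate other oxidases, and in animals stress can remove or flip the effect. So that difference is an unreliable share. Add two treatments, cyanide alone and cyanide with SHAM, and subtract the second from the first. You get apparent capacity, which assumes SHAM is specific and does not tell you normal flux. The literature is mixed, so check each drug against solvent in your own roots.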